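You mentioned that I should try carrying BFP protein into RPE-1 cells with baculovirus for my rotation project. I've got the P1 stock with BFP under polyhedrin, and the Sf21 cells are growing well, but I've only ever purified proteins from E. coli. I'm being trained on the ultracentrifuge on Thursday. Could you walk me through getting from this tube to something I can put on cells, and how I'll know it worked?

You'll amplify the virus, then pellet particles from the medium, so unlike an E. coli prep, you keep the supernatant.

1. Start P2 now by adding about 0.25 mL of P1 to 50 mL of Sf21 at 1 million cells/mL. Shake at 27°C for three days, looking for swollen, blue fluorescent cells, then clarify and titre.
2. Infect 100 to 200 mL at a multiplicity of about 1, and harvest at 48 to 72 hours, above 80% viability. If Thursday comes first, practise with spare P2.
3. Clarify at 4,000 g for ten minutes and pass the dilute supernatant through a 0.45 µm PVDF filter. Then pellet in sterile tubes through sterile 25% sucrose at 80,000 g for 90 minutes at 4°C.
4. Resuspend gently in 1 mL of cold sterile PBS, refrigerate and use promptly. Don't filter this concentrate, since that can sharply reduce BFP delivery while barely changing titre, probably by damaging the envelope that holds the protein. Instead, work aseptically and culture a sample to check for contamination.
5. Add 5, 20 and 80 µL to RPE-1 cells in a 24-well plate. After four hours, wash, trypsinise and run flow cytometry alongside untreated cells and a 4°C binding control.

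Success is a dose-dependent blue shift above both controls. Polyhedrin is essentially silent in mammalian cells, so that is delivered protein. Image them too, since diffuse blue suggests cytosolic delivery and dots suggest endosomes. If you see nothing, check the concentrate's fluorescence before increasing the dose, remembering that leaked BFP still fluoresces.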